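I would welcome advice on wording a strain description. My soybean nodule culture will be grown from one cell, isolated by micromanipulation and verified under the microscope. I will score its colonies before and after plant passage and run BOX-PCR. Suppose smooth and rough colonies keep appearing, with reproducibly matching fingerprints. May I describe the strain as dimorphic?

Yes. Recurring colony types call for suspicion when a culture has been purified only by picking colonies, because two different bacteria can stay together through streaking and soybean nodules. Your culture will start from one cell seen under the microscope, so there is no second founder to account for the other form. Matching fingerprints supply the genetic agreement you also need, and an extra separation treatment would add nothing. State how you isolated the cell, show both colony forms with their fingerprints, and describe the strain as dimorphic.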